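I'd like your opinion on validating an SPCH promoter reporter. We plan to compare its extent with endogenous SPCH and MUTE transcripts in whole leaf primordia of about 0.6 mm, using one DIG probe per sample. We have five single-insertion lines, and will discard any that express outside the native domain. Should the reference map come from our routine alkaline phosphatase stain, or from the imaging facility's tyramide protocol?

You are making one assay the judge of another, so anything the reference fails to see will count as the candidate's mistake. References tend to fail where positives are faint and far apart. A faithful reporter marking occasional apical cells could therefore be discarded as ectopic, while you keep a line that lacks part of the real pattern.

Your routine stain carries that risk. NBT/BCIP can miss scattered SPCH cells past the strong basal region, giving a domain that is too short and overlaps MUTE too little. Sensitivity is probably to blame. The effect is known from just one species, but the stain alone can't tell you whether yours shares it.

Go with the facility, even though you're probing the genes individually. Quench and block, apply anti-DIG and the peroxidase secondary, and develop with a tyramide dye distinguishable from your reporter. Titrate until the sense samples are dark. Give the primordia two days in ClearSee plus 1% Calcofluor White, and image their whole length by confocal. Include every epidermal cell with clustered granular signal in the native domain before rejecting any line.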